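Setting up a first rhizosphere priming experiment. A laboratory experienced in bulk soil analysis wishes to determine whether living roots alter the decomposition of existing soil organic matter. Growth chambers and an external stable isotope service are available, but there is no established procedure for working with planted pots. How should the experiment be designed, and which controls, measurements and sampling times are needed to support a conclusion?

I would grow a C4 plant such as maize in soil with a purely C3 history, then compare soil-derived CO₂ in planted and unplanted pots. The roughly 14‰ difference separates the sources without labelling equipment. Continuous ¹³C labelling is better for C3 plants or mixed-history soils.

- Use five or six randomised pots per treatment and harvest, each holding 1 to 2 kg of sieved soil, preincubated for two to three weeks.
- Include unplanted pots, empty blanks and plants in carbon-free sand to estimate root-derived δ¹³C.
- Match fertiliser and water by weight to about 60% of holding capacity, since drying by roots confounds priming.
- At about weeks 3, 5 and 7, seal around the stems with nontoxic silicone, flush with CO₂-free air, and circulate air through NaOH traps for 24 hours. Measure trapped carbon and send it as strontium carbonate for δ¹³C.
- At harvest, measure root mass and δ¹³C, microbial biomass and mineral N.

The soil-derived fraction is (δtotal − δroot)/(δsoil − δroot), with δsoil taken from unplanted pot CO₂. Multiply by total flux and subtract the unplanted flux to get priming. A convincing effect has a confidence interval excluding zero and survives shifting δroot by 1 to 2‰.

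In N-poor soil, microbes may respire root carbon while breaking down organic matter for N. If soil-derived CO₂ is flat or lower, check gross N mineralisation by 24-hour ¹⁵N pool dilution on freshly harvested soil before concluding that decomposition was unchanged or slower.

Avoid calcareous soil, and pilot a few pots first to check leaks and trap capacity.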